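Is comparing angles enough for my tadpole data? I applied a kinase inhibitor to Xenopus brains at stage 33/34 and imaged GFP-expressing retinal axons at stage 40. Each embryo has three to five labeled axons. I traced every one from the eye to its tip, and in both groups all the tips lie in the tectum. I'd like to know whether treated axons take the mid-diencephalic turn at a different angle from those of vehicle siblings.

Yes, compare the angles. They become misleading when some axons stop at the turn and only the successful ones get measured, which in a bulk fill shows up as thinning beyond the bend. You followed every labeled axon into the tectum, so your sample contains no stopped population for the angle to overlook.

Measure each turn blind, using the same landmarks and segment lengths throughout. Average within each embryo, then compare treated and sibling groups with embryos as the replicates. Report the difference in angle with its confidence interval.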